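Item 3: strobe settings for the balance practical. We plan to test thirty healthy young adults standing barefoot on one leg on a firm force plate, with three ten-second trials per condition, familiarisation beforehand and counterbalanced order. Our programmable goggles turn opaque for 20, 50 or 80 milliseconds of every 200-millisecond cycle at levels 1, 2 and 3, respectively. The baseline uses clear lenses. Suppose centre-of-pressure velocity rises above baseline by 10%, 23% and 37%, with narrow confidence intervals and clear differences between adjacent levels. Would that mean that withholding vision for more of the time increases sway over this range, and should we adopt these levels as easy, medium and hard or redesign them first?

Start with what reaches the eyes. Each cycle lasts 200 milliseconds, so every level delivers five interruptions per second, separated by clear views of 180, 150 or 120 milliseconds. Vision is therefore withheld for 10%, 25% or 40% of the time. If the flicker rate changed between levels, we could not tell its effect from that of lost viewing time, but here it stays fixed. Longer blackouts also mean less light on average, although losing 40% is a modest change in a normally lit room.

Next, the person has to balance using those glimpses. Flicker might be distracting in itself, and that could contribute to the first step up from clear lenses. However, all three levels flicker equally often, and the clear differences between them support an effect of blackout length. Familiarisation reduces surprise, while counterbalancing keeps practice and fatigue from consistently favouring one level.

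Then the trial is either completed or lost to a foot touching down. Discarding many failures could distort the averages, but healthy young adults should usually manage ten seconds on a firm surface with vision available most of the time. Losing the wobbliest trials would also tend to shrink the effect at level 3, so it would not readily explain the rise.

Finally, the plate's signal becomes a velocity. Electronic noise adds a little apparent movement, but it has no reason to grow with the goggle setting. Velocity tells us how quickly the pressure point moves, which is a standard measure of sway and balancing effort. Each person serves as their own comparison, and the labels only need to rank the three settings.

Yes, those results would show, with good confidence, that withholding vision for more of each cycle increases sway velocity over this range. Adopt the three levels as easy, medium and hard without redesigning them. As with any strobe exercise, exclude anyone with a history of seizures or sensitivity to flashing light.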